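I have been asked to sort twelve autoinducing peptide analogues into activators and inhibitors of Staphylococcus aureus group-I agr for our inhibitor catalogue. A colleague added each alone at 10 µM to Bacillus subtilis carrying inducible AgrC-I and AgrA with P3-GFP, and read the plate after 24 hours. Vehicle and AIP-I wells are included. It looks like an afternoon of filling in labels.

I can't label them from this plate. In Bacillus, even AIP-III, a native inhibitor, reaches about 70% of AIP-I's effect, while basal AgrA activity may leave just a twofold window. Direction and size could both differ in S. aureus.

Using blank-corrected fluorescence per OD600, I'll calculate (sample − vehicle)/(AIP-I − vehicle) provisionally, keeping negatives. Then all twelve go into competition with AIP-I, including the bright ones. Raising signal alone but lowering it in competition means partial agonism here and possible inhibition natively. Catalogue labels must wait for an S. aureus reporter.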